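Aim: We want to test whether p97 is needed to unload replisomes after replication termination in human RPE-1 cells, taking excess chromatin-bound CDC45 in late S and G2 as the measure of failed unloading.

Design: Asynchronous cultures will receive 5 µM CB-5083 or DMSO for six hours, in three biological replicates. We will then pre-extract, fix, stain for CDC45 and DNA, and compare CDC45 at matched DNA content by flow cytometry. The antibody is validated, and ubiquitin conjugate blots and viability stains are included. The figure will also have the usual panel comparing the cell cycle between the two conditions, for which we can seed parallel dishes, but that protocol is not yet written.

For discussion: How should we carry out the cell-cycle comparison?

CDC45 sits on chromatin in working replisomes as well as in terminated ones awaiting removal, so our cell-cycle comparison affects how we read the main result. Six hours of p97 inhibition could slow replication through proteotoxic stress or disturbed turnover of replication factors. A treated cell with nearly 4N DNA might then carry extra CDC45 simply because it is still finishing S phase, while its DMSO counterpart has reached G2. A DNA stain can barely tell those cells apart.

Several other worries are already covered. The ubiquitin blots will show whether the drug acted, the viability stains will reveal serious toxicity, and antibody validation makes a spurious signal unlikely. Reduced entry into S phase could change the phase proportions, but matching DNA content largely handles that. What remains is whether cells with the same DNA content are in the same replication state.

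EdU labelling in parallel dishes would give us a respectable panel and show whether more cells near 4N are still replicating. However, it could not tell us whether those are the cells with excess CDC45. Even measuring both in one cell would leave a gap, since stalled forks and terminated replisomes can each hold CDC45 without incorporating EdU. Have the treated cells been moving through S phase at all? Phase fractions reflect the relative time spent in each phase, so a drug that disturbs protein turnover everywhere could nearly stop the whole cycle and leave them unchanged. We would then risk reporting a normal cycle and blaming unloading for forks that never finished.

To see movement, we must mark cells before the drug arrives. We should give the parallel dishes 10 µM EdU for twenty minutes, wash it out, and then add CB-5083 or DMSO. Samples taken at zero, three and six hours, and once controls have finished replicating, will show how quickly labelled cells gain DNA and return to G1. That comparison becomes our panel. A treated cohort that keeps up with a clearly advancing control would support reading excess G2 CDC45 as failed unloading, whereas one that falls behind would mean that stalled replisomes may contribute, even at matched DNA content.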